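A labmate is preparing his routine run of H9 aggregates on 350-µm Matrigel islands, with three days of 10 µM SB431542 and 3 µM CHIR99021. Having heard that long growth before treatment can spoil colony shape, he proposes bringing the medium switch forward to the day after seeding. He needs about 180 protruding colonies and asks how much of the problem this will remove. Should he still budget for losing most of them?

He can expect the change to remove most of the problem. Colonies that fill their islands before induction seldom protrude and generally form domes. With his cells, island size and regimen, inducing while some matrix is exposed should give protrusions in over nine-tenths of colonies. That figure combines bells and rings, so it does not promise that share of bells alone.

The benefit depends on actual coverage, so he must look before switching. He should plate roughly 250,000 cells per well of a 12-well plate, feed mTeSR1 next morning, and induce that afternoon, with daily changes thereafter. Anything from half covered to not quite full is workable, without half being a proven cutoff or ideal. If the islands have already closed, he should first try lighter seeding or an earlier switch.

His day-three tally must come from confocal profiles showing a local rise over a flat base. Domes usually display the SOX2 center and T edge as well, and would inflate a count based on staining. He should adopt the earlier switch now and prepare at least 200 colonies, plus spares for handling.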